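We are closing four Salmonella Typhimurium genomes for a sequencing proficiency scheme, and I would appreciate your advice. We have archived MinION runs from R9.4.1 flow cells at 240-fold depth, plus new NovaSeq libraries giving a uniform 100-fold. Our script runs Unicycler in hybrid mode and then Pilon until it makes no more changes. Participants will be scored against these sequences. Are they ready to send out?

What catches my eye is that only short reads touch your sequences after assembly. When Pilon stops making changes, it has merely run out of errors it can see. Dozens may remain, likely including repeat sites that your MinION reads could resolve.

Here is what I would do.

1. Return to the Unicycler output and apply medaka once, selecting the model for the basecaller used on those archived runs. Accuracy will drop sharply, from tens of errors to a thousand or more, chiefly in homopolymer lengths.
2. Replace Pilon with four rounds of NextPolish. Your uniform NovaSeq coverage should let it erase the new errors, leaving perhaps five to ten. The replacement matters, because medaka followed by Pilon can end up worse than Pilon alone.
3. Align the finished genomes to your current ones, and review each difference against both kinds of reads.

The best polisher can vary with the dataset and software version. Since others will be graded on these sequences, HiFi data for one isolate would be a worthwhile independent check.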